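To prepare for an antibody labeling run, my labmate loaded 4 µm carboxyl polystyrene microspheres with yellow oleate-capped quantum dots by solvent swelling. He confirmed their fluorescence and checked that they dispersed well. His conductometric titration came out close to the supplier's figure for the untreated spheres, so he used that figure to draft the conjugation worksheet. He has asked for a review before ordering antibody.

Signing this off would probably overstate the available sites severalfold. Titration already counts groups too cramped for an amine to reach, and loading widens the gap. The dots settle at the surface, likely binding carboxyls there, and their ligands appear to add to the acid count. Agreement with the supplier is thus compatible with losing around two-thirds of the original coupling capacity. The mechanism is inferred and that estimate may not transfer between bead types, so he needs a direct assay of the yellow spheres.

He should begin with several 5 mg aliquots each of loaded, untreated and solvent-only swollen spheres, keeping some free of EDC as background controls. The rest get one hour of activation with excess EDC/sulfo-NHS in pH 5 MES. All then go into pH 8 phosphate for an overnight reaction with N-APPA, a small amine bearing a pyridyl disulfide. If extra N-APPA raises the final reading, the sites were not saturated and the dose must go up.

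Next morning, he should wash away the surplus and expose the spheres to 4 mM TCEP for 45 minutes, which frees one 2-thiopyridone per bound reporter. He then pellets them, rinses twice, and merges the rinses with the first supernatant. Reading this liquid at 343 nm avoids both scattering by polystyrene and absorption by dots.

The worksheet value, in nmol/mg, is 10⁶AV/(8,000lm), using blank-subtracted absorbance A, total milliliters V, cuvette path l in centimeters and milligrams of spheres m. Antibodies will occupy fewer sites than this, so a small dose series should decide the order size.

Electron microscopy, if available, can show where the dots sit. A zeta potential that has become less negative would also be a warning, although an unchanged one would not clear the batch.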